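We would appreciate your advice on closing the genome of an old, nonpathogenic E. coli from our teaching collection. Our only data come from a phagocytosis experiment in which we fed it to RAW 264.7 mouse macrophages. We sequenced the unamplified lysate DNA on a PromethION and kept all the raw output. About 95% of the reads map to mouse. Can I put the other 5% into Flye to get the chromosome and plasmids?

Filter that 5% first, because unaligned mouse repeats can create bogus plasmids and break up your chromosome. Provided the strain is Dam-positive, its reads identify themselves through adenine methylation, with no reference needed.

Repeat basecalling with a 6-methyladenine model and keep the modification tags. Give Flye the non-mouse reads that have three or more confident Dam-site calls, at least half of them methylated. These settings are tentative, so tune them until mouse reads seldom get through, and compare with an unfiltered assembly. Tiny plasmids can be missed, so check the rejected reads and confirm by PCR.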